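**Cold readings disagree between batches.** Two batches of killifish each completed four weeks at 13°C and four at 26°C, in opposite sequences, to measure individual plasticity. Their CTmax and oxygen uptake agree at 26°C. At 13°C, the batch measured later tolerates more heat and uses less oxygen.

Averaging the batches is customary, but it retains half of a one-sided bias. Earlier warm acclimation and testing can hold CTmax up by roughly 1°C, and metabolism down, for at least a month, while earlier cold shows no such persistence. Estimate the batch difference and its confidence interval at each temperature. If only the cold differs, use first-round data for the mean response and rank fish within batches. Next time, go cold first or allow six to eight weeks after cooling. Evidence is limited, so add constant-temperature controls to check for drift.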